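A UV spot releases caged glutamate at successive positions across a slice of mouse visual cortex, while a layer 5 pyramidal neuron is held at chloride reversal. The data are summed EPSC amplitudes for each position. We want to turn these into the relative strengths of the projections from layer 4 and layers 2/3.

Suppose a flash would fire N excitatory cells, each connected with probability p and amplitude a. The desired signal is E = Npa.

The flash also drives parvalbumin (PV) interneurons, which spike sooner and apparently prevent a fraction f of those cells from firing. We therefore measure M = (1 − f)E. Voltage clamp cannot restore spikes that never happened.

Comparing layers gives M₄/M₂₃ = (E₄/E₂₃)(1 − f₄)/(1 − f₂₃). Since f can be around a third and varies by layer, it does not cancel.

We must therefore shrink f experimentally. GABA-A blockade causes epileptiform activity, so express eNpHR3.0 in PV cells and apply 593 nm light from 7 ms before to 60 ms after each flash, bright enough to abolish their evoked spikes.

With and without light, sum EPSCs starting at 3–25 ms and subtract spontaneous rate × mean amplitude × 0.022 s. The silenced value S better estimates E, though residual inhibition leaves it a lower bound. Evidence for this mechanism is limited, so measure S/M for each layer yourself.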